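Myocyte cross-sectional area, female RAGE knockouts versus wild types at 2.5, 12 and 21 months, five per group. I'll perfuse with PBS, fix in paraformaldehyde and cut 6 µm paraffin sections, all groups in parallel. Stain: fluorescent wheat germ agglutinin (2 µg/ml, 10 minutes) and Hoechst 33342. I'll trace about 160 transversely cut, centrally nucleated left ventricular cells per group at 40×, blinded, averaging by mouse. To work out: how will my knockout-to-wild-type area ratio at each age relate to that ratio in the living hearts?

Fixation and paraffin processing shrink cells, so absolute areas will be below living values, perhaps by roughly 20–35%. That would bias the ratio only if the genotypes shrank differently. Age-matched hearts processed in parallel should shrink by nearly the same factor, and modest differences in fibrosis should barely alter shrinkage of the myocytes themselves. PBS perfusion doesn't ensure diastolic arrest, but both genotypes share that too, so it mainly adds scatter. Precision rests on five mice per group, at about 32 cells each.

The shared factors cancel, so the knockout-to-wild-type ratio at each age should approximate the ratio in the living hearts, within sampling error.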